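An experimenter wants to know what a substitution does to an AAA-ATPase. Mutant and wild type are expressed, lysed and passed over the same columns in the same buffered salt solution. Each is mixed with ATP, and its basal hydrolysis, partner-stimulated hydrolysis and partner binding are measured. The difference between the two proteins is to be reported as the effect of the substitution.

Between lysis and assay, both proteins spend hours without added nucleotide. If brief exposure to ATP erased that experience, it could be ignored. Because it may persist, write any measured property as

Y(v, c) = W(c) + M(v) + H(v, c).

Here W is the wild-type value under purification condition c, M is the part of variant v's effect shared across conditions, and H is its particular response to that condition.

Subtracting wild type purified alongside removes W but leaves M + H. Thus H can create an apparent defect when M is zero, or cancel a real one. Replication preserves H, and a second assay on the same stock inherits the same history. To detect H, we must vary c for every protein.

Accordingly, split mutant and wild-type cells before lysis. Purify one portion without added nucleotide and one with 1 mM ADP at every stage, including size exclusion, holding magnesium and other components constant. Across independent preparations, calculate

D(c) = Y(mutant, c) − Y(wild type, c).

A reproducible difference between the two D values shows dependence on purification. A defect present in both is more securely assigned to the mutation.

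Other routes from ADP to the readout must be controlled. It absorbs UV, so determine concentrations and yields by dye assay. It can inhibit directly, so equalise it across assays using

free ADP carryover = buffer ADP / dilution factor.

Fold stimulation equals specific activity at saturating partner divided by basal specific activity. Either can change, so report all three numbers. Measure binding with identical ATP in sample and running buffer, including dissociation, because absent stimulation may accompany failed release.

Report both conditions, treating binding in either as proof of capability. The algebra identifies neither the cellular state nor a mechanism, so check cell function, folding, assembly and bound nucleotide. Experimental support extends to one enzyme and one ADP concentration. Pilot other ATPases first, especially those that copurify with ADP.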